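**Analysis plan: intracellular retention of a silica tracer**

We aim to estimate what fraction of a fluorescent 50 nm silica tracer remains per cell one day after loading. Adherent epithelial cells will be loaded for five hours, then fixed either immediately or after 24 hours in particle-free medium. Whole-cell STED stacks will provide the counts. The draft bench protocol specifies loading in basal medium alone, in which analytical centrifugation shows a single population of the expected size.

**Loading amendment.** Loading medium will contain 10% fetal bovine serum. Silica that sediments as single particles can still build micrometre-scale deposits on cells when serum is absent. Such deposits overload the photodiodes and cannot be split by watershed, while weaker excitation loses individual particles. We would therefore lack the baseline on which retention depends. Stock will be diluted just before use to 9 × 10¹⁰ particles/mL, approximately 11 µg/mL.

**Acceptance check.** Dispersion will be judged on loaded cells that have been washed twice and fixed. We will require separate spots without large surface clumps, lowering the dose if necessary. Because support for this procedure is narrow, we will pilot both time points. Lactate dehydrogenase release will be used to check membrane integrity.

**Estimate.** After deconvolution, Otsu thresholding and watershed splitting, we will count objects fully enclosed by the membrane outline. Apparent retention is the mean count at 24 hours divided by the baseline mean. It applies to loading with serum, and cell division or intracellular clustering can lower it without any export.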